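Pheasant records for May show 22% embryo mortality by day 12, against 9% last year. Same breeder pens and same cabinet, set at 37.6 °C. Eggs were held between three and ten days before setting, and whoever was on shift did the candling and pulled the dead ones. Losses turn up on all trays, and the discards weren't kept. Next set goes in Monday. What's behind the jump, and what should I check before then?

My first suspect is live eggs being pulled as dead, though without the discards the records can't prove it. Pheasant shells can hide a live embryo's vessels, and several people were making unchecked calls. Storage comes next, since losses climb beyond about seven days, especially in a warm room. Third is a cabinet-wide fault in temperature or turning.

Before Monday, split May's losses by who was on shift and by days stored, and compare with last year. Clustering by person points to candling, while a rise with egg age points to storage. Check the cabinet at several positions with a calibrated thermometer, since 37.6 °C is right only if the display is, and watch the turner complete a cycle. Hold eggs at 13 to 16 °C and about 75% humidity, pencil on the lay dates, and favour those under a week old.

For this set, have one trained person candle, and mark suspect eggs but leave them in unless they smell or leak. Where vessels are hidden, a sharp air cell border at the blunt end may help identify live eggs, since it tends to blur after death, but check that against what hatches. Recheck after three or four days, then open those that haven't progressed, separating infertile eggs from dead embryos. Any marked egg that keeps growing shows a scoring error.

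If deaths are real even in fresh eggs with a sound cabinet, review egg washing and the breeder ration, and send fresh casualties to your vet.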